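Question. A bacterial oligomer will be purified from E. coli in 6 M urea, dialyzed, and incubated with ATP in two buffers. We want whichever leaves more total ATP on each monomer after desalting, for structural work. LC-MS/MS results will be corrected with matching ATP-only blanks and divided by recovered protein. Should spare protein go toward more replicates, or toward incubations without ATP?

Model answer. Unequal column losses might seem worrying, but dividing by recovered protein handles them.

The reading could pool several sources, which misleads whenever it is ascribed to just one, as when calipers count a mouse's cheek muscle as tumor. Indeed, urea-purified, dialyzed protein can retain traces of ATP and ADP, probably from its host, inflating estimates of newly bound nucleotide.

Here, however, the total is itself the quantity wanted. ATP on the protein counts wherever it came from, so knowing its origin cannot change the winner. Spend the spare protein on replicates, subtract each buffer's ATP-only blank, and choose the buffer giving higher occupancy, provided that the gap exceeds replicate uncertainty.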